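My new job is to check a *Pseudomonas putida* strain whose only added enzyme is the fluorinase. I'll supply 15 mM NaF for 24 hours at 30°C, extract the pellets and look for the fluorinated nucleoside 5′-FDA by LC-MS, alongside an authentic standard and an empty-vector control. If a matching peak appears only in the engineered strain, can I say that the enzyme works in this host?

I'll be keeping one fraction and pouring off the other. That can make a functioning system look dead, provided that the target goes so largely into the waste that too little remains to detect. It happens with the next product in this pathway, the sugar phosphate 5′-FDRP, which collects in the medium of fluoride-fed cultures even when they grow normally, through either leakage or export.

But each metabolite has its own distribution. My strain has just the fluorinase, and 5′-FDA is recoverable from the cells of such strains. The pellet is an appropriate place to look.

I'll extract as planned and match retention time and fragmentation to the standard. A peak that is absent from the control will let me report an active fluorinase.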